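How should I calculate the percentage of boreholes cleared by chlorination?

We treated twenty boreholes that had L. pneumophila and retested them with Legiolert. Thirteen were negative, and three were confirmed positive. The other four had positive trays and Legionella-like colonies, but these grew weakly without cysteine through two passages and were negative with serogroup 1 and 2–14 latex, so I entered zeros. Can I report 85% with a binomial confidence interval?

Best answer: Those four zeros need resolving first. Some environmental L. pneumophila grow weakly without cysteine, even after subculture, and also miss both latex reagents, so both tests can reject a real positive. Relabel the four as presumptive L. pneumophila and run mip qPCR on well fluid or MALDI-MS on colonies. Count a borehole as positive if either identifies the species. Enter zero only if its other positive wells and dilution trays also fail species testing. Until then, your proportion without detection lies between 65% and 85%, and a binomial interval cannot account for that misclassification.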